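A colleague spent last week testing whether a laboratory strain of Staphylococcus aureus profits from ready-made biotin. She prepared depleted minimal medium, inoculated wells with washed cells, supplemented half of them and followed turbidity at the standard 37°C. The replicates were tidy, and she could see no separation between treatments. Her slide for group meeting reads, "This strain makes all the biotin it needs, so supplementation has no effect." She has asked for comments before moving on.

That slide would turn a result at one temperature into a claim about the organism. At the growth optimum, making biotin may not limit growth at all. At 30°C, the same species can grow roughly one and a half times as fast when biotin is supplied. Adapting the membrane to cooler conditions might raise demand, since fatty acid synthesis needs biotin, but that explanation is unproven.

The essential change is to repeat the comparison at 30°C. With more instrument time, she should cover temperatures below, at and above the optimum, although any benefit on the hot side may be smaller.

Her preparation can stay much the same. She should remove trace biotin with streptavidin, because even a few nanomolar supports full growth. Washing an overnight rich-medium culture once and diluting to OD600 0.0001 should control carryover without starvation passages. She can then compare no biotin with 4 nM, for example in 500 µL volumes in a shaken 48-well plate, read every 15 minutes. A synthesis mutant, if she can borrow one, should grow only in supplemented wells. If it does, overlapping wild-type curves call for another temperature before any harsher starvation.

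The run must last long enough for the slower wells. She can estimate it as lag + doubling time × log2(target OD/starting OD), and should book about 40 hours at 30°C. A heavier inoculum would save time but carry more biotin, so it needs testing first.

For the analysis, she should subtract blanks, fit ln(OD) against time over each exponential phase, and report ln2/slope as the doubling time, along with temperature and medium.

The effect has a slim evidence base and is not seen consistently across labs, so she should verify it in independent runs. Meanwhile, her slide should read, "No detectable benefit at 37°C in this medium."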